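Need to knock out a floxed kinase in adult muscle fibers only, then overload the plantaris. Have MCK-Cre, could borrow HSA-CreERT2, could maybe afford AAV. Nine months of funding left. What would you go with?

I'd borrow HSA-CreERT2 and start crossing now. MCK-Cre is active before birth and also deletes in heart, so it can't give you an adult, skeletal fiber knockout.

Assuming you have homozygous floxed breeders, the schedule fits, but with room for only one main cohort.

- Use months one to five for two generations of breeding, ending with Cre-positive flox/+ mice crossed to flox/flox. Only a quarter of those pups will be Cre-positive flox/flox, so set up plenty of cages. Practice the surgery and validate your antibody meanwhile.
- Around month seven, at 12 weeks old, give tamoxifen at about 75 mg/kg intraperitoneally for five days, including to Cre-negative flox/flox littermates.
- Wash out for two weeks. Don't dose during overload, because differentiating satellite cells can turn on HSA and recombine too, so a fusion defect could pass for a fiber defect. This may not happen in every setting, so check specificity in a few extra mice by testing sorted myogenic cells, including differentiating ones, for recombination 3 to 7 days after surgery.
- Remove the soleus and distal gastrocnemius, sparing the plantaris nerve and blood supply. Plan on roughly eight to ten mice per genotype for both overload and sham, balanced by sex.
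- Harvest at day 14, leaving the last month for analysis. Measure fiber area and myonuclei, since swelling inflates muscle weight.

Confirm kinase loss in sham muscle and measure how much returns after overload, ideally in isolated fibers. Other cells contribute signal to whole lysates, and newly fused satellite cells bring intact alleles that can restore expression. If much of it returns, normal growth is inconclusive.

AAV becomes the better choice if importing the driver will take more than about a month, or if you already have enough adult flox/flox mice, which could give you data in three months. Use AAV9 with a muscle-restricted promoter such as CK8 or tMCK driving Cre, pilot around 10^10 to 10^11 vector genomes per leg locally, and wait four weeks before surgery. Include a matched control vector and check deletion in the plantaris itself, as it is easy to miss. Get a quote now so you can switch if the first litters disappoint.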